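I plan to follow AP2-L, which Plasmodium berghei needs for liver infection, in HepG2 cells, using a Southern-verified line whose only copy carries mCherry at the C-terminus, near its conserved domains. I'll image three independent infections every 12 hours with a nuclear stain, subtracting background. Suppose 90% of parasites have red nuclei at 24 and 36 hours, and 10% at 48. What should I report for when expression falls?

Let's draw the time axis and mark 90% at 24 hours, 90% at 36 and 10% at 48. Before we interpret that drop, we should ask whether these parasites are developing normally. We have tagged the only copy near its conserved domains, and the Southern tells us that integration is correct, without telling us that the protein works.

How bad would the impairment have to be? To move the drop into another 12-hour window, it would probably have to delay or arrest development appreciably. Because AP2-L is needed in the liver, that should show up in our own images as small parasites with few nuclei, where we expect large, multinucleate schizonts by 48 hours. A terminal tag leaves the domains intact and is often tolerated, and the red nuclei show that the fusion is made and correctly targeted. So we have no particular reason to suspect it, and comparing size and nuclear number with the parental line would cover the point.

Next, could growth alone make the signal vanish? By 48 hours the protein is shared among many more nuclei, so each could dim while the total stays the same. But the nuclei are already multiplying between 24 and 36 hours, and our positive fraction holds steady. Dilution may contribute later, and summing the red signal over each parasite would show how much. Either way, we would be seeing less AP2-L per nucleus, which is a meaningful decline for a transcription factor.

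So we report that nuclear AP2-L-mCherry is detectable in most parasites at 24 and 36 hours and falls between 36 and 48 hours after infection, from 90% to 10% positive. We give that interval because our sampling cannot place the drop more finely, and we describe it as a fall in nuclear protein, since transcription may have declined earlier.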